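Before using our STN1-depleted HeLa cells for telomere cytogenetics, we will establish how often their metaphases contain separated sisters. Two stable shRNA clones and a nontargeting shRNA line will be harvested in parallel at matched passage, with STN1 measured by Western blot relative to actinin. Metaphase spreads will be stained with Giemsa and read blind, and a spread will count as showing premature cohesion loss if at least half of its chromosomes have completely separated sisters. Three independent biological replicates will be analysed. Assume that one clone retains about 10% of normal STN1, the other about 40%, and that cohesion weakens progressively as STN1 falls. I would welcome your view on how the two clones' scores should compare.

Let's put the three lines along an axis at 100%, 40% and 10% STN1. By our assumption, cohesion weakens as we move along it. We only count a spread once half its chromosomes have fully separated, so we are measuring the fraction of cells pushed past a fairly severe threshold. Weaker cohesion should increase that fraction, but not proportionally. The 40% clone could have loosened sisters and still seldom qualify.

Could something else scramble the order? A hairpin can repress MAD2 through a chance seed match, letting cells slip into anaphase despite a spindle poison and giving separated sisters regardless of STN1. Neither our nontargeting line nor our STN1 blot would reveal that. To reverse the ranking, though, we would need substantial MAD2 loss preferentially in the 40% clone. If the clones share a hairpin, the off-target effect would probably follow knockdown strength and preserve the order. If they carry different hairpins, the weaker one would have to hit MAD2 by chance, and hard enough to outweigh the STN1 difference. Severe checkpoint loss also tends to be selected against as stable clones expand. We have nothing pointing that way, so it is an unlikely reason for our prediction to fail, although an shRNA-resistant rescue would be appropriate if we later make a claim about mechanism.

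So we expect the clone with 10% STN1 to show the highest percentage of spreads with premature cohesion loss, the 40% clone to score lower, and the nontargeting line to score lowest. The 40% clone may sit close to the control, and we cannot infer a fourfold difference in scores from the fourfold difference in protein. For the telomere work, we should expect to lose more spreads from the 10% clone in any analysis that needs paired sisters.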